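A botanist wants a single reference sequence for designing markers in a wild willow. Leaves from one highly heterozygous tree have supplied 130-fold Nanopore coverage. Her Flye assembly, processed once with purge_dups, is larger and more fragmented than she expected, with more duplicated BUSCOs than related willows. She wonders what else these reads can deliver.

Each read from a diploid comes from one of two haplotypes. At total depth C, each haplotype contributes about C/2.

Where the haplotypes are similar, their reads merge into one graph path. Where they diverge, the path forks, producing breaks and an extra allelic contig, or haplotig. Deleting that contig afterwards cannot reconnect the path.

The haplotig does, however, identify the reads responsible. So flag haplotigs with purge_dups and align reads with LAST and last-split against all contigs, letting both alleles compete. Then define:

Next reads = current reads − reads assigned to haplotigs.

Unaligned reads therefore stay. Assembling this set anew with Flye gives a mosaic with fewer forks. Filtered loci retain about C/2, here 65-fold, which must suffice for assembly and requires new purging cutoffs.

Because a pass can miss forks, iterate until no haplotigs appear. Because filtering can also remove useful reads, compare every round, and polish the one best balancing contiguity against BUSCO duplication with completeness intact. Practical support comes only from tunicates, so test the outcome against the once-purged willow.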